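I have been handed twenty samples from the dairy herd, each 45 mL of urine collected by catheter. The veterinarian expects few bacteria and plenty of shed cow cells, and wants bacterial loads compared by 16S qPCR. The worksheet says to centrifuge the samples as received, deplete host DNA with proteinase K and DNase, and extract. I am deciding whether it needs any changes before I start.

Spinning first is the standard approach, and its weakness appears with raw milk, where casein packs into a clot with the cells. For milk headed into host depletion, I would add EDTA to 30 mM beforehand, since treating the pellet later can give three- to fourfold less signal. These samples are urine, however, so there is no casein to clot and that reason for early EDTA is absent. I will centrifuge them as received, follow the worksheet for all twenty, and read the 16S results against extraction blanks.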